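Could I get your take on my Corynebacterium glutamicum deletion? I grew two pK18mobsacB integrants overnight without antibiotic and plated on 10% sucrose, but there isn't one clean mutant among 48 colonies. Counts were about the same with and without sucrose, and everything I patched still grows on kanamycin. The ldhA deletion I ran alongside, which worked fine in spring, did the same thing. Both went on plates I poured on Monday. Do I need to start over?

You probably don't need to start over. Equal counts and universal kanamycin resistance mean there was no counterselection, and the ldhA failure points to Monday's plates. The sucrose was most likely omitted or too dilute. Mutations in sacB are unlikely to have taken over all your cultures at once.

1. Pour fresh LB or BHI agar without kanamycin, adding 200 ml of filter-sterilized 50% sucrose to 800 ml of autoclaved medium made up for one litre.
2. Restreak your original integrants on kanamycin, then grow single colonies overnight without antibiotic at 30 °C, including the ldhA control.
3. Plate 100 µl of undiluted to 1,000-fold diluted culture on sucrose, and further dilutions on plain agar. Expect at least a hundredfold lower titre on sucrose after two or three days. Spot a leftover Monday plate too, to confirm the cause.
4. Patch about 50 colonies with and without kanamycin, then test the sensitive ones by PCR with primers outside the arms. Some will be wild-type revertants, which is normal.

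If fresh plates also fail, test other integrants for sucrose sensitivity and continue with one that is clearly inhibited. Only if none is should you sequence sacB and repeat the integration with verified plasmid. The 48 colonies tell you nothing yet about whether your deletion is viable.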